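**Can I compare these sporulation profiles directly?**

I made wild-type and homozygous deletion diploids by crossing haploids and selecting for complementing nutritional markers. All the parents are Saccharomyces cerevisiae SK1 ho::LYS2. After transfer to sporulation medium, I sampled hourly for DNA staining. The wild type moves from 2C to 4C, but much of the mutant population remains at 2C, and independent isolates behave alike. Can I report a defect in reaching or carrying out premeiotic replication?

Yes, the ordinary comparison is appropriate for your strains.

The setting in which nutritional selection causes trouble is fission yeast, where diploids made from standard h⁺ and h⁻ parents by ade6 complementation are a mixture. Some cells express only one mating type and others mate, probably because mat1 keeps switching. That distorts the DNA peaks independently of the mutation. The remedy there is to use P and M parents that both have the nonswitching H1Δ17 mutation, tag their mat1 alleles with different drug resistances, and select for the pair.

You have budding yeast with HO disrupted in both parents. Without that endonuclease, mating type is stable, so your cross gives MATa/MATα cells that stay that way and do not normally mate. No special construction is called for.

Exclude aggregates, make sure the cultures were similarly enriched in G1 at transfer, and plot the 4C fraction against time for each isolate. Score nuclear divisions and spores alongside it. Your proposed wording is sensible, because DNA content alone will not separate poor meiotic entry from a failure to initiate replication.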